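A stream of liquid nitrogen, poured on a feeding aphid to freeze its mouthparts inside a leaf, tends to knock the insect off and pull them out. The microscopist then has nothing to mark the feeding site. Any preparative liquid can carry away the object that it was meant to reveal.

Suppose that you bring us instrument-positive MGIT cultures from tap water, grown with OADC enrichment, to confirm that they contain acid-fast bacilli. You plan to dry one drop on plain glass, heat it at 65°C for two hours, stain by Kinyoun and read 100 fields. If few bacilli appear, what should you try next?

Your smear also meets a stream before anyone sees it, and whatever grips weakly leaves with the flow. The bacilli correspond to the aphid and the rinses to the nitrogen, so a positive culture can read negative. An aphid can be sheltered behind its leaf, but stain must reach your cells, so they need a stronger hold.

Albumin from OADC holds poorly after heat alone, but becomes an effective adhesive after UV-C. Heat-fix fresh smears, then expose them uncovered, smear side up, for 10 minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under a closed cabinet's germicidal lamp. Stain as usual, and compare counts with a duplicate shielded by dark paper.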